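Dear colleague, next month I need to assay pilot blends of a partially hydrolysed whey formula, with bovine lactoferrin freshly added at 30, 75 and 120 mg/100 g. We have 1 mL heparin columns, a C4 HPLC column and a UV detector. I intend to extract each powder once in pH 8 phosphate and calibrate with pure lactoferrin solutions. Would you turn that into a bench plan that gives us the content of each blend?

One phosphate extraction with external calibration is the customary approach, but it misses about half the added lactoferrin in some partially hydrolysed formulas. Your standards bypass preparation, so even a perfect calibration line leaves that loss uncorrected. Results differ between labs, so let your own powder decide the extraction.

Start with three unspiked portions of the base formula and three spiked near each target content. Extract each twice in warm 200 mM phosphate at pH 8, pool the two supernatants and finish with steps 4 to 6 below. Calculate:

Recovery (%) = 100 × (spiked mean − unspiked mean) / content added.

Keep this preparation if it returns 90–110%. A second plain round may be all your powder needs.

For a lower result, make up 200 mM disodium hydrogen phosphate, 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% (w/v) Tween 20, adjusted to pH 6.0 with phosphoric acid. This largely prevents the loss. Both the lower pH and the urea raise recovery from hydrolysed formula, and heparin still captures lactoferrin at that urea concentration.

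1. Suspend 1 g of powder in 11.5 mL of this buffer at 40°C, vortex and shake for 60 minutes.
2. Centrifuge at 8000g for 20 minutes at 4°C, and collect the supernatant without the fat.
3. Re-extract the 30 and 75 mg blends with 11 mL, since another round improves recovery below 100 mg/100 g.
4. Bring each sample's combined extract to 25 mL and load 5 mL onto an equilibrated heparin column.
5. Wash with 10 mL of 200 mM phosphate, then elute with 5 mL of 50 mM phosphate containing 1 M NaCl, both at pH 8.
6. Quantify on the C4 column at 280 nm. Multiply eluate mg/mL by 2500 to obtain mg/100 g.

Book your first day for the twice-extracted spikes, and move any blend recovering under 90% to the pH 6 buffer.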